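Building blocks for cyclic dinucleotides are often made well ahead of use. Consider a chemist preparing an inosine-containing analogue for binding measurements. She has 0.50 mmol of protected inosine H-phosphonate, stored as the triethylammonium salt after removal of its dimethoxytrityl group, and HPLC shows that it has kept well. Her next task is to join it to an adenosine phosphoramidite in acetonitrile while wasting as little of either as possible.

The default procedure retains the dichloroacetic acid and pyridine treatment, even though deprotection is complete. An isolated triethylammonium H-phosphonate may be only sparingly soluble in acetonitrile, and suspended material couples poorly. Neither additional pyridinium trifluoroacetate nor ethylthiotetrazole addresses this cause. The treatment can yield a more soluble residue that couples without a separate activator.

First establish that the protecting groups tolerate the acid, and then proceed as follows.

1. Take up the salt in 6 mL of dichloromethane. Add 90 µL of water (10 equivalents) and 6 mL of 6% dichloroacetic acid in dichloromethane (about 9 equivalents), and stir for 10 minutes.
2. Introduce 0.73 mL of pyridine (about 18 equivalents).
3. Remove the solvent and co-evaporate with three portions of anhydrous acetonitrile. Use the residue crude, because washing or chromatography could strip out the pyridinium salt or return the material to its triethylammonium form.
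4. Add 1.25 mL of anhydrous acetonitrile and inspect the flask. This is the decisive check, and any solubility problem should be resolved before amidite is committed.
5. Add 0.65 mmol of phosphoramidite in enough dry acetonitrile to make 5 mL. Stir at room temperature for 10 minutes.
6. Examine an aliquot by phosphorus NMR. The new phosphite triester appears near 140 ppm, while the H-phosphonate remains near 0–6 ppm.
7. Oxidize for 30 minutes with 1.5 mmol of tert-butyl hydroperoxide. Quench, detritylate and cyclize in the normal way.

The improved solubility has been ascribed to formation of the H-phosphonic acid, although the species present after pyridine addition is uncertain. Activation probably comes from residual pyridinium dichloroacetate.

How widely the benefit applies, and how much yield it saves, are not established. Pyridine and dichloromethane co-solvents are unproven substitutes. Where a salt dissolves freely at 0.1 M in dry acetonitrile, ordinary activation may suffice, and running both routes on a small scale will settle the choice.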